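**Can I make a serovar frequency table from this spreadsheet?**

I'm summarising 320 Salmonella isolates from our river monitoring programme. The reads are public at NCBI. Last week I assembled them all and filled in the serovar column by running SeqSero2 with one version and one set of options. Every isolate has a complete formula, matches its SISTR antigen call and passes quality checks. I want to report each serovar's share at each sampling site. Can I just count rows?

**Best answer**

Yes, counting rows is right for this table.

A serovar column needs more work when it was copied from a database's precomputed field, particularly if that field also decided which genomes were downloaded. Those stored names can differ systematically from what the same software returns locally. You produced your calls yourself in one consistent run, and your isolates were chosen by where they were collected. Having the reads hosted at NCBI changes neither fact. SISTR's antigen calls also agree, so there is no dispute for gene trees or clustering to settle.

For each site, divide the number of isolates of each serovar by the total typed there. Show the counts beside the percentages, since a site with few isolates will give unstable proportions. If you picked several colonies from one water sample, say how you counted them.

In your methods, give the assembler, the SeqSero2 version and the options you used, and describe the serovars as predicted from genome sequence.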